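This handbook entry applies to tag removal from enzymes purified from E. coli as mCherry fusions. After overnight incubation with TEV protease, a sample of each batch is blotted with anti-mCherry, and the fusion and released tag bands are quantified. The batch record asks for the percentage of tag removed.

1. Treat the raw band ratio as provisional, because poor detection of free mCherry can make it severalfold too low.
2. Probe for the enzyme too, since disagreement between the halves reveals bias.
3. Include equal amounts of fully digested and undigested fusion on the membrane, and calculate k = digested tag signal/undigested fusion signal. Evidence for the bias is sparse, so never borrow k.
4. Record 100 × tag/(tag + k × fusion), which corrects for unequal response.
5. Confirm fusion loss on a Coomassie gel, because staining needs no transfer.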